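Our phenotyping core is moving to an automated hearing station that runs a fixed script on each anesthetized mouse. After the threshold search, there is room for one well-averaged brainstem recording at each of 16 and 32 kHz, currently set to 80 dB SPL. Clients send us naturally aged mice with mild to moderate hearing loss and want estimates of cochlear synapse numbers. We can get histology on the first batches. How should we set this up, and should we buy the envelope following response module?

Change that slot to 60 dB SPL before buying anything. A loud tone seems safer because it minimizes outer hair cell effects, yet for diffuse, age-related loss, wave 1 amplitude at 60 tracks synapses more closely. Expect errors near two synapses per inner hair cell, against about two and a half at 80. That is roughly what the best envelope following response delivers, so the module could look superior merely because your script plays too loud a tone. Using both gains little.

First try your most impaired mice. If the peak is hard to see, increase averaging before increasing level.

Next, regress histological counts on wave 1 amplitude at the corresponding frequency. Score the equation by root-mean-square error in repeated ten-fold cross-validation, split by mouse. It must beat both the mean count and otoacoustic emissions alone.

The best level is not established across strains, so extend the script to include 70 and 80 for the calibration batches and choose within training folds. Do not apply the equation to recently noise-exposed animals.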